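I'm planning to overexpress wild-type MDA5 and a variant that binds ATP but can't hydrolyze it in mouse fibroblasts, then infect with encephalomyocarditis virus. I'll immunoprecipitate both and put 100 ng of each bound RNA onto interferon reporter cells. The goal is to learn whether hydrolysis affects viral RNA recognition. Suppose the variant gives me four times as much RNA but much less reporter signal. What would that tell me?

The usual first move is to multiply signal by yield and read the product as viral RNA captured. That assumes a proportional, uninhibited reporter, and it ignores how much viral RNA was available. Your result would establish only lower activity at that dose.

There is a precedent in RIG-I. Overexpressed E373Q from Sendai- or measles-infected HEK 293T cells gives roughly triple the RNA but near-background ISRE activity, probably because host RNA takes the place of viral RNA. MDA5 in mouse cells may behave differently, so test the alternatives.

First, make serial dilutions of your wild-type RNA, bringing each to 100 ng with RNA from uninfected fibroblasts. If the fourfold dilution clearly outperforms the variant sample, dilution isn't enough. Include a GFP pulldown for baseline and a mixture of both MDA5 samples to detect inhibition.

Most importantly, quantify viral RNA by RT-qPCR before and after immunoprecipitation, normalizing bound RNA to recovered MDA5. Less in the variant's starting lysate suggests suppressed infection. Equal capture leaves dilution, inhibition or non-stimulatory viral RNA. Conclude that capture is reduced if the lysates match and the variant holds less.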